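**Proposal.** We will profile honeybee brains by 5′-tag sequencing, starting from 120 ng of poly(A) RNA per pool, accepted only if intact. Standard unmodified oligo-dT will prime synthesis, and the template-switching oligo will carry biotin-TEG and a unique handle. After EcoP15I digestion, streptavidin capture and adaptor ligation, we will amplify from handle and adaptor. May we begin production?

**Review.** Degradation is the usual concern with dissected tissue, but your acceptance rule covers it.

I am more interested in the assumption that everything amplified began as a transcript. Reactions can assemble their ingredients into new species that satisfy the same selection. In splicing assays, for example, strands from two real PCR products pair into slow hybrids that get reported as additional isoforms.

Your risk would arise differently. Reverse transcriptase may copy the oligo-dT through its free 5′ end and switch templates, giving it both biotin and handle. This explanation is untested, but I suspect primer-containing products would dilute your brain tags and make scarce transcripts seem absent.

Please add 5′ biotin-TEG to the oligo-dT, retaining it on the switching oligo. It suppresses these byproducts in the established protocol, although the evidence is sparse and qualitative. Capture of poly(A) ends should be tolerable because your final PCR demands a handle they lack. Before production, run both primer versions on one pool and check that the modified one lowers the share of unfiltered reads containing primer sequence, searching both orientations.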